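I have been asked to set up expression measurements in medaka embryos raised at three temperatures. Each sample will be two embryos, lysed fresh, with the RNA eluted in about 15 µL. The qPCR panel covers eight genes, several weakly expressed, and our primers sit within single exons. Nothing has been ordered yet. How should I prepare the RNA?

These primers will copy two kinds of molecule, and I only want to count one. Whenever purification alone makes that distinction, its shortfall is added to the measurement, however convincing the method sounds. For me, that means genomic DNA raising the weak genes and perhaps hiding their response to temperature.

My instinct is to buy whichever kit includes an enzyme, but zebrafish argues against it. At this input, RNeasy Plus Micro's gDNA Eliminator column removes nearly all the DNA by itself. RNAqueous Micro leaves more despite its DNase, and a second digest doesn't finish the job. The reason is unknown, so I can only suspect that medaka will behave similarly.

I'll start with RNeasy and pilot it on two-embryo samples, about five with the column and five without. Half of each eluate gets a heat-labile double-strand-specific DNase. Then I'll put 2 ng of each, without reverse transcription, into assays for an ordinary gene and a multicopy medaka repeat, beside no-template controls. The repeat should expose amounts too small for the gene assay. If it alone gives a faint signal, the column will do. If both amplify, I'll add the digest and retest.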